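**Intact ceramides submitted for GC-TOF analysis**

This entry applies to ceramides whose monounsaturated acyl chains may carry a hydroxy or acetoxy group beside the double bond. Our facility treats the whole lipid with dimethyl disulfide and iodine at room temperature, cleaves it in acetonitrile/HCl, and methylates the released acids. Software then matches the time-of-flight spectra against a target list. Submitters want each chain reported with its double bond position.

Put a pair of mono(methylthio) alkenes at the top of the target list for every suspected allylic chain. A list containing only bis(methylthio) adducts finds isolated double bonds, whose adducts survive our hydrolysis, but overlooks these chains.

1. Set aside untreated lipid, because derivatization erases the original orientation of the allylic unit.
2. Record the oxygen group and reaction time. Acetates hardly react overnight and reach about 60% thioethers in four days. Alcohols form mainly the normal adduct in one day, but our acid cleavage destroys it, also leaving about 60% thioethers.
3. Enter nominal thioether masses as the acetoxy methyl ester minus 12, or the hydroxy methyl ester plus 30. Enter fragments at 86 plus the mass of each group flanking the allylic unit, since sulfur can occupy either end.
4. Add tris(methylthio) compounds as secondary targets, 94 above the thioethers, with fragments at 60 plus each flanking mass. Expect only about a quarter from acetates, or a tenth from hydrolyzed alcohol adducts alongside a similar share of dienes. Allow several peaks for stereoisomers.
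5. Review scans across each hit manually, because software may merge positional isomers. Mark unresolved peaks as mixtures and small, earlier matching peaks as probably cis.
6. Confirm isolated thioethers by proton NMR in CDCl3. Signals near 5.17 and 5.40 ppm with 15 Hz coupling show the trans alkene, while those near 2.99 and 1.97 support methylthio substitution.
7. Hydrogenate the reserve over Adams' catalyst before cleaving it, so that acid cannot rearrange it. Acetylate, methylate and find the oxygen by alpha cleavage. Report the double bond between the unit's other two carbons.
8. Run a known standard whenever time, temperature or iodine loading changes. The proportions are approximate, and support for long natural chains is only qualitative.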